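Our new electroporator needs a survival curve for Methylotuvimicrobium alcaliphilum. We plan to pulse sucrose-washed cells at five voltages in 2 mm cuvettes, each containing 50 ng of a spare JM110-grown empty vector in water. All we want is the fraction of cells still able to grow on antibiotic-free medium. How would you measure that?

You're introducing DNA made in another species, and a recipient can reject such DNA because of its methylation pattern. JM110 plasmid lacks Dam and Dcm marks, so it is unlikely to transform this organism, probably because unmarked DNA is cut, which is why transformation calls for a Dam⁺ Dcm⁺ source such as TOP10. Your vector may well be lost. But that changes a count only when growth depends on keeping the plasmid, and on your plates a survivor forms a colony either way.

Go ahead with the spare DNA. Make tenfold dilutions straight after each pulse, plate in triplicate, and incubate under methane. Divide each viable count by that of an unpulsed aliquot handled identically, and plot the fraction against voltage.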